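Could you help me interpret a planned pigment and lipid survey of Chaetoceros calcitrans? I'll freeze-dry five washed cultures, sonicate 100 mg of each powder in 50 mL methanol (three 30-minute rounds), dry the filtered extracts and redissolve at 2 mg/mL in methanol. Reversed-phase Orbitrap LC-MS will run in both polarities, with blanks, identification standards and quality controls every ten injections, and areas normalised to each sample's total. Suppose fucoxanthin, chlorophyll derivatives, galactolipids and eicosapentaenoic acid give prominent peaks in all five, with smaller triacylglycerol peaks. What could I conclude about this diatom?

I first wonder what methanol leaves behind. It extracts fucoxanthin, chlorophylls and galactolipids well, but dissolves triacylglycerols poorly, and redissolving the dried extract selects against them again. A severalfold loss is plausible, enough to make a major storage pool look minor. Ionisation also differs between classes, and total-area normalisation corrects neither bias.

I also wonder whether everything detected existed in the living cells. Damaged diatoms rapidly release fatty acids from their lipids, and washing, thawing and prolonged sonication in methanol can generate chlorophyllides, pheophytins and oxidised or methylated pigments. Since free eicosapentaenoic acid is normally a small pool, processing could account for much of that peak. Five identically handled cultures would all share the effect.

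I would conclude that this diatom, under these growth conditions, consistently yields fucoxanthin, chlorophyll pigments, galactolipids and eicosapentaenoic acid, with some triacylglycerol. I would not conclude that it is poor in triacylglycerol, or that the free acid and chlorophyll derivatives are abundant in life. For those claims, I would compare rapidly quenched fresh cells, using hot isopropanol followed by chloroform and methanol for lipids and a brief cold extraction for pigments, with class-specific internal standards.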